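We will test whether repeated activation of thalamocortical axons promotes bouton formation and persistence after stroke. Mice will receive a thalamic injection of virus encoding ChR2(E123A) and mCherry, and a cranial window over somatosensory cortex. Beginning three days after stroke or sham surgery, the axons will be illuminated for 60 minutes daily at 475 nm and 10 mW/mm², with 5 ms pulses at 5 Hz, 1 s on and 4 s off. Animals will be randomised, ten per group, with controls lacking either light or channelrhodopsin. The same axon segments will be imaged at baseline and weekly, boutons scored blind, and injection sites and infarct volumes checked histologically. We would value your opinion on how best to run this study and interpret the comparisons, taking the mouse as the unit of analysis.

Fading responses would affect only the illuminated ChR2 group, so they would not cancel against controls. However, each session delivers just 3,600 pulses, with four seconds of recovery after every five. That is modest for this fast channel and for thalamocortical axons. Some desensitisation and synaptic depression are likely, but near-complete failure is not. Average irradiance is only 0.05 mW/mm², making light damage unlikely. Partial fading would reduce the dose without creating a false benefit, and evoked potentials recorded early and late in a session would help interpret a null result.

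Bouton visibility must also be comparable between groups. Opsin-free controls should express mCherry with matching localisation and similar brightness, while unilluminated ChR2 mice should receive the same handling and any anaesthesia. Two-photon imaging at long wavelengths should barely activate the channel.

The design is sound as planned. For each mouse, calculate boutons gained per axon length and the surviving fractions of new and pre-existing boutons, recording lost axon segments separately. Compare stimulated mice with both controls within each surgical condition. Greater formation and survival than in both would show that activation promotes these processes after stroke, and the stimulation-by-surgery interaction tests whether the effect differs from that in sham animals.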